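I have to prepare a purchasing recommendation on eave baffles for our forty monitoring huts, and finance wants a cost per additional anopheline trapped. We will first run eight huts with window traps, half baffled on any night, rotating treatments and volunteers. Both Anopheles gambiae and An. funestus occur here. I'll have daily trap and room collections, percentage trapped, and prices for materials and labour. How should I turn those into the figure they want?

Your estimate depends above all on the number of additional females in the traps, so take that directly from the counts. Baffles can push percentage trapped up by about 20 points while the room collection shrinks and the trap catch shows no detectable gain. Multiplying that rise by a typical hut total would put a price on mosquitoes you may never collect.

The pattern is known with double 3D-Screen traps at a single site in Tanzania. Other labs' results are mixed, so check it in your eight huts before ordering.

1. Lay out trap, room and total counts for each hut-night next to the percentage. Separate the species and set culicines aside. An. funestus catches may sometimes increase with baffles even when others do not.
2. Model each count with terms for baffles, hut, volunteer and date. Obtain baffled-to-open ratios and confidence intervals.
3. Read the trap and room ratios together to see which is shifting the percentage. Only the trap ratio goes into the costing.
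4. Calculate additional females per hut-night as the open-eave mean trap catch × (trap ratio − 1). Show the open-eave counts too, especially if you quote catch as a percentage of controls, since changes to those huts can move the baseline.
5. Spread the cost of materials, fitting and upkeep over a baffle set's expected hut-nights of service. If the trap ratio's interval is wholly above one, divide this nightly cost by the additional catch. Repeat at both confidence limits for a rough range.

An interval wholly below one means you would be paying to catch fewer. If it includes one, tell finance that no gain is demonstrated and the cost per additional mosquito has no finite upper limit. Call it unresolved if a worthwhile gain remains inside the interval. Recommend the purchase only when the counts demonstrate extra capture at an acceptable price.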